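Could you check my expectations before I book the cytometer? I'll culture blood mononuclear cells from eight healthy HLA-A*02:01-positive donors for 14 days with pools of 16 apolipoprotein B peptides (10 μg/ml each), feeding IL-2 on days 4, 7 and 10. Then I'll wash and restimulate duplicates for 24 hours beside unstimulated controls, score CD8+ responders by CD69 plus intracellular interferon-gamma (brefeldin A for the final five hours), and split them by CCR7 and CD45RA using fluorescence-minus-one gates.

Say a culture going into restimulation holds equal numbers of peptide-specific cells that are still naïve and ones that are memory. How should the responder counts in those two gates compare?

The comparison depends on whether a naïve cell and a memory cell are equally likely to score once they see peptide. Both can raise CD69 within hours, but your gate also requires interferon-gamma. Memory CD8 cells have an accessible IFNG locus and produce it rapidly, whereas naïve cells generally need days of differentiation to make much. Even a twofold difference in detection would turn 1:1 into 1:2, and the gap here is probably much larger. Sharing a well doesn't cancel this. Unstimulated controls remove background and fluorescence-minus-one controls place gates, but neither reveals specific cells that stay silent.

Could two weeks with peptide and IL-2 close the gap? Cells primed during that time may acquire interferon-gamma production, but they are then no longer naïve, and most will have left that gate. Your day-15 phenotype therefore can't tell you what they were in the donor. Conversely, any CCR7+CD45RA+ responders may well be stem-like memory cells, which CD95 would help distinguish.

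Expect memory responders to greatly outnumber naïve ones, plausibly by tenfold or more as a rough estimate, with the naïve gate near background despite equal starting numbers. To measure composition, stain an aliquot before restimulation with HLA-A*02:01 peptide multimers plus CCR7, CD45RA and CD95. CD137 with CD69 is a less biased functional alternative, though still imperfect. If you want to know whether the donors already had memory, use multimer enrichment on day 0, or sort naïve and memory cells before culturing them separately.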